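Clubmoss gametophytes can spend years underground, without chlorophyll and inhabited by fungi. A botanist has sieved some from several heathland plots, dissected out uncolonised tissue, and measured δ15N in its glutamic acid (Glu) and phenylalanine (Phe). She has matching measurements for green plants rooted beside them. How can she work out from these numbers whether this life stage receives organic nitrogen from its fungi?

Ordinarily one calculates trophic position as (Glu − Phe + 8.4)/7.6 + 1, but that requires Phe to pass unchanged from source to recipient, which fails in fungus-fed plants.

Follow the nitrogen. Let local autotrophs average G for Glu and P for Phe. A fungus lies near G + 6.5‰ and P − 0.7‰. The plant it feeds adds little to Glu but roughly 10–20‰ to Phe. Both amino acids now exceed their starting values, yet Glu − Phe has fallen back to an autotroph's level or lower.

The information therefore survives in two separate quantities, calculated within each plot: εGlu = gametophyte Glu − G, and εPhe = gametophyte Phe − P. Uptake is supported if both clearly exceed reference variation and gametophyte minus fungus is greater for Phe than for Glu.

The offsets are thinly documented and may differ in clubmosses, so she should check them against isolated fungus or, more roughly, heavily colonised tissue. Estimating the fungus from G and P adds no independent evidence, and proof requires tracers.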